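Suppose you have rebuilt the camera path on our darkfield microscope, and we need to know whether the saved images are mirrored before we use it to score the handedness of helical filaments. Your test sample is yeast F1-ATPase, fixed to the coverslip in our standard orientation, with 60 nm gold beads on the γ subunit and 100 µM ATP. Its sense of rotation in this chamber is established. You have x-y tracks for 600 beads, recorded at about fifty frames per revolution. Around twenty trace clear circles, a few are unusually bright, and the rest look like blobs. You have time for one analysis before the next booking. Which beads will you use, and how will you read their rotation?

The useful signal here is just a sign, clockwise or anticlockwise, so I need a few trustworthy rotors more than I need all 600 beads. A 60 nm bead on γ orbits with a radius of perhaps 20 to 30 nm, and much less if it sits near the axis. Twenty clear circles is a plausible yield, since many beads will be stuck or on inactive enzymes.

Could the blobs outvote them? Some may hide small orbits, but signed area grows with radius squared, so a 3 nm orbit contributes a hundredth as much as a 30 nm one. Meanwhile, any elliptical stage vibration would add coherently across hundreds of stuck beads. Pooling gains little and admits a possible bias. Choosing by circularity is safe, because a circle looks equally good in a mirror.

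At 100 µM ATP, I expect up to a few hundred revolutions per second, which could alias on a slow camera. But fifty frames per turn means about seven degrees per frame on average. Even a 120 degree step completed between frames stays below the 180 degree ambiguity. Brownian backward motion grows at most as the square root of time, while forward rotation accumulates linearly and should dominate within a few turns.

The unusually bright objects are probably aggregates. Extra drag would slow a motor without reversing it, but overlapping scatterers can confuse the centroid, and I can spare them. An occasional inverted motor should not overturn the majority given the standard attachment.

I will use the roughly twenty clear circles of ordinary brightness, fit each centre, unwrap the angle over time and give each bead one vote from its slope. My one precaution is to plot the coordinates as the saved images are displayed, since a flipped y axis would itself mimic mirroring. A consensus opposite to the established sense for this viewing side means the images are mirrored. I expect near unanimity and would be very confident in it.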